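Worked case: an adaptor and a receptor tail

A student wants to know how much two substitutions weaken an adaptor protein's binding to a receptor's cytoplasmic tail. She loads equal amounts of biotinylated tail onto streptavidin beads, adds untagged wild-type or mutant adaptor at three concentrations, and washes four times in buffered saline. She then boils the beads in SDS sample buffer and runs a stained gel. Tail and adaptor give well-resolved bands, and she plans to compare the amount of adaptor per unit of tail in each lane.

The tail is held by biotin and streptavidin, an attachment that buffered saline does not appreciably disturb. This determines whether its band can serve as a loading control.

Dividing by recovered bait becomes misleading when the prey influences how much bait survives washing. That can happen with a His-tagged bait in stringent imidazole, where some bait washes away and a binding partner may improve its retention. The best binder then has the largest denominator, and part of the difference between variants cancels. Here the tail stays attached whether or not adaptor is bound. Variation in its band should reflect handling, such as lost beads or uneven loading, which affects the adaptor too. The student's plan is appropriate, and she proceeds as follows.

1. She keeps tail input, bead volume, washes, elution and the fraction loaded the same throughout.
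2. She includes the usual controls, which are tail without adaptor and each adaptor concentration on beads without tail.
3. She converts intensities to pmol using standards of each protein on the same gel.
4. She subtracts the adaptor recovered without tail from the adaptor recovered with it, giving bound adaptor.
5. She calculates **normalized binding = bound adaptor / recovered tail** for each lane.
6. She divides each mutant's normalized binding by the wild-type value at the same concentration.
7. She repeats the experiment independently and presents the ratios with their scatter, showing tail recovery alongside. The tail-only lane lets a reader see whether recovery was steady, as expected.

The division may reduce noise, and there is no reason to forgo it here. The result remains a semiquantitative comparison, because complexes can dissociate during washing. She should describe it as relative binding under these conditions and use an equilibrium measurement if she needs an affinity.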